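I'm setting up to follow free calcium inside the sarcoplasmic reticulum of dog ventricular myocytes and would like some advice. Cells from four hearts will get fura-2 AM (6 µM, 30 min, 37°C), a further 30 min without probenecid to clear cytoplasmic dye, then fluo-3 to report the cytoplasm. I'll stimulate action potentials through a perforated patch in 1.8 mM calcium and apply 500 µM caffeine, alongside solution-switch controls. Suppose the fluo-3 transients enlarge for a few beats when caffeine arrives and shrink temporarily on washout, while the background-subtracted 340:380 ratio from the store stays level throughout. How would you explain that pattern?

I'll start by comparing the dye's range with what it has to measure. Fura-2 has a dissociation constant of roughly 0.2 µM, whereas free calcium in the sarcoplasmic reticulum is roughly 500 to 1,000 µM. At 1,000 µM the dye is about 99.98% bound, and halving the calcium leaves it 99.96% bound. Even if its affinity were tenfold weaker inside the store, occupancy would move by only about 0.2 percentage points. I would therefore expect a level ratio even during substantial depletion.

I also wonder where the dye ends up, since warm loading puts it in mitochondria and other organelles too. That could contribute much of the signal, but perfect targeting would still leave the saturation problem.

Next I'll consider the fluo-3 pattern. Caffeine at 500 µM sensitises ryanodine receptors, well short of the roughly 10 mM used to empty the store. A larger fraction is released, the transient grows, and sodium-calcium exchange removes more calcium than enters. A net loss of a few micromoles per litre of cell per beat, against a store of roughly 100 in the same units, would cause appreciable depletion within several beats. The transient settles when a larger fraction of a smaller store gives about the original release. On washout, normal sensitivity returns while the store is still depleted, so transients shrink, efflux falls and the store refills.

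My explanation is that store calcium most likely falls in caffeine and recovers after washout, while saturated fura-2 misses both changes. To follow them, I'd use fluo-5N, with a dissociation constant near 400 µM, and replace fluo-3 with a red cytoplasmic indicator because their spectra overlap. Alternatively, I'd measure store content before, during and after treatment by applying 10 mM caffeine under voltage clamp and integrating the exchanger current.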